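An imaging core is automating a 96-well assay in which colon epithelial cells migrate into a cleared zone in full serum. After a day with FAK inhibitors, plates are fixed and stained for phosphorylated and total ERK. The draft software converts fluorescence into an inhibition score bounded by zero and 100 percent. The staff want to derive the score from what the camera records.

Bounding the score at zero erases any increase in phospho-ERK. Background-corrected fluorescence scales with protein amount and fractional phosphorylation. Dividing by total ERK removes the amount, and dividing by vehicle cancels staining gain, giving F = (phospho/total treated)/(phospho/total vehicle). Nothing caps F at one.

In Caco-2 cells, a FAK inhibitor can drive F well above one at both one and 24 hours, despite reduced FAK phosphorylation and migration. Other systems give lower or unchanged values, so fix your own plates at both times with matched vehicles. Report F unclipped, and score inhibition from FAK-pY397.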